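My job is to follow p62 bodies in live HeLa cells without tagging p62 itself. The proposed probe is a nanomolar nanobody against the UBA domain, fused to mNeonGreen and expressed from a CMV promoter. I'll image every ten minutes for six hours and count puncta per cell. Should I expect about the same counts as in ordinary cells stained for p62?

The probe will be sitting on the very subunits whose assembly I want to count. A label can change how far its target assembles, and attaching it at a remote site is no assurance that it won't. These bodies depend on polymerization through PB1, while my probe occupies the opposite end of the protein. If it interferes, I'll count too few, and might conclude that these cells make few bodies or clear them unusually fast.

I can't promise normal counts, then. At least one UBA nanobody dismantles p62 oligomers with PB1 fully intact, by an unknown route. Mine may or may not.

Before filming, I'll stain endogenous p62 in cells expressing the probe or an irrelevant nanobody, with and without bafilomycin A1. A deficit that survives lysosomal blockade would argue against faster clearance, though competition with ubiquitin could also explain it. To test assembly directly, I'll run purified p62 by size exclusion with and without excess probe, using K7A/D69A as a marker. If full-length p62 leaves the void and turns up near that mutant, I'll choose another probe.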